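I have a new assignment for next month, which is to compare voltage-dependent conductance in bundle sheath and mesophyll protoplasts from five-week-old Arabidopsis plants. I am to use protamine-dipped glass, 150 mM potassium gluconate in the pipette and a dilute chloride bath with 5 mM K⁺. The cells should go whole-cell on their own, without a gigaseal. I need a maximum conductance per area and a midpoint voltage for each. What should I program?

My habit would be to park the cells at a negative voltage, but that could cost me the recordings. Informal experience with this kind of break-in says inward current often climbs until the cell is gone. At 0 mV it usually falls and levels off.

So I'll dial in 0 mV before contact, give each cell about ten minutes, and go back there for 20–30 seconds after every sweep. Most of the gated conductance is active at that command, so ordinary leak subtraction would eat my signal. It stays off.

Small steps will tell me about access. A quiet baseline near zero says little about the seal, so I'll follow the background with a short ramp after a strongly positive pulse, dropping cells where it keeps climbing or swamps the gated current.

For the measurement, I'll program one-second steps from +120 to −160 mV, 20 mV apart, each followed by a 30 ms ramp from +70 to −70 mV. After confirming linearity, I'll divide the slopes by membrane area and shift voltages by my junction correction, about −20 mV. Then I'll fit a Boltzmann plus a constant and compare amplitudes and midpoints between cell types.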